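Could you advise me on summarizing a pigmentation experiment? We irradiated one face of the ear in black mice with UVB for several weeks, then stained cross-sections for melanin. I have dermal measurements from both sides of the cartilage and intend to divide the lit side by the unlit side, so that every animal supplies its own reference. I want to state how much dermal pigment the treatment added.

You will need matched, sham-irradiated mice, processed alongside yours. Repeated UVB can push dermal melanin on the unlit side below normal while the two sides together stay near normal, so your ratio would exaggerate the gain.

Measure melanin-positive area per millimeter of ear and average within each mouse. Divide the treated mean by the corresponding sham mean for the lit side, the unlit side and their sum, giving confidence intervals. Say that pigment was added overall only if the sum rises. Evidence for the decline is limited to C57BL/6J mice, so check your own unlit-side result.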